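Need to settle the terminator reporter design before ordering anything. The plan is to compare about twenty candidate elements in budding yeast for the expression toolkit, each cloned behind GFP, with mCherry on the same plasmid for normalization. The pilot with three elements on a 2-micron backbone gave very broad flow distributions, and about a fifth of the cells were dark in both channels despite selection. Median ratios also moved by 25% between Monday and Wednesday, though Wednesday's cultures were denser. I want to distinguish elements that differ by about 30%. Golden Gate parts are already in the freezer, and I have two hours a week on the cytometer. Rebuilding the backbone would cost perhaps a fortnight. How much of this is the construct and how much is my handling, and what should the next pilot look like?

The spread and dark cells are probably mostly the construct, since 2-micron plasmids vary in copy number and are lost even under selection. The 25% shift is more likely my culture density, compounded by slower mCherry maturation.

I'll spend the fortnight building a single-copy integrating backbone compatible with my Golden Gate parts. CEN/ARS is the fallback, though noisier. I'll keep mCherry's terminator fixed and point the cassettes away from each other to limit readthrough effects.

For the pilot:

- I'll run the same three elements, with three verified integrants each, in two weekly sessions.
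- I'll allow at least three doublings and harvest at OD600 0.4 to 0.6.
- I'll include blank, single-colour and ADH1 terminator controls, collecting 10,000 singlets each.

If median per-cell ratios, normalized to ADH1, repeat within 10%, I'll order all twenty.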